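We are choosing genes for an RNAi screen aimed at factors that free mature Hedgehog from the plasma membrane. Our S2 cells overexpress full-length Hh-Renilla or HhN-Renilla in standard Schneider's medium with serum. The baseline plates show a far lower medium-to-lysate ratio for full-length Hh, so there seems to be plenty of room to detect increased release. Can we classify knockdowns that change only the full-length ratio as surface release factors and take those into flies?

Selecting hits that spare HhN is customary, but it also selects changes in Hedgehog maturation. S2 cells cannot make cholesterol, and serum may provide too little for self-cleavage, leaving luminous precursor inside.

Before screening, give both lines 1× water-dispersible cholesterol for five days and throughout induction. Pilot neighbouring doses, blot lysates, and adopt the lowest well-tolerated dose at which processed/(processed + precursor) plateaus. Relieving a shortage should increase full-length cleavage and secretion without increasing HhN secretion. Screen in that medium, and recheck cleavage for each hit before starting fly crosses.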